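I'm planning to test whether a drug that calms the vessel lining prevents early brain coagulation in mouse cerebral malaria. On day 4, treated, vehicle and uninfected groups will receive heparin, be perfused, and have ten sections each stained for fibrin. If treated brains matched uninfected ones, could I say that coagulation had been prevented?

Your assay sees only what withstands a rinse, so it confounds how much exists with how well it sticks. Protein chemists meet this when an antibody column captures just part of a sugar-coated antigen preparation: the retained molecules have unrepresentative binding properties, probably owing to their sugars.

For you, the vessel wall does the capturing. Early coagula in this model are loose and short-lived, and heparin and flushing probably remove them. Even vehicle brains might look clean, and a drug that merely reduced attachment could appear to stop coagulation.

Claiming prevention therefore requires observation without perfusion. Leave out heparin, inject fluorescent fibrinogen 48 and 24 hours beforehand, and take 15–45-minute two-photon recordings through thinned skull in all three groups. Count moving and fixed aggregates separately, and claim prevention only if the vehicle group's excess, including moving coagula, disappears with treatment.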